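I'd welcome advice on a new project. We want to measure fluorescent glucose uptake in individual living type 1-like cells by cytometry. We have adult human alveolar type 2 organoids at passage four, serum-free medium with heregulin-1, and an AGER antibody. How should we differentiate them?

You are choosing how hard to drive a conversion whose product must still work. Maximum drive often brings side effects that outweigh its benefit. Lysine hydrochloride, used to quench a fixative, forms its coloured product more slowly in large excess, probably because of the accompanying salt.

Your maximum would be LATS inhibition plus withdrawal of Wnt activators and growth factors. That can yield sickly organoids that resist dissociation, for unknown reasons, so uptake might report injury.

Fortunately, AGER induction doesn't require withdrawal. Expand for ten days, then add a LATS inhibitor, initially 10 µM TRULI, to complete expansion medium for seven. Digest in TrypLE for up to thirty minutes, pipetting and inspecting every four. Expect mixed, largely transitional cells, and validate your live AGER gate and uptake readout on spare domes.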